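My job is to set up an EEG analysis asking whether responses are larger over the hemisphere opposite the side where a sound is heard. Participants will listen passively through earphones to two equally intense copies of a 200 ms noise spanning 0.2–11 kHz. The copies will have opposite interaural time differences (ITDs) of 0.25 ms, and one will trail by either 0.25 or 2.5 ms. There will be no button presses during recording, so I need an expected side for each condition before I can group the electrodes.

A wrong side would flip my hemisphere contrast, so the labels matter most. I could take whichever ear is louder at 500 Hz, but at 2.5 ms that band favors the lag by several decibels while listeners mostly hear the lead.

I need the whole spectrum. For delay D and ITD magnitude T, I'll plot 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other against frequency f. At 0.25 ms, the level differences consistently favor the lag, which is probably why people report that side. At 2.5 ms they alternate.

Simply pooling ITDs from the overlap won't settle the longer delay either. They center near zero, although the overlap itself pulls listeners toward the lead. To predict that pull, I'll give more weight to rising envelopes:

1. I'll add the copies at each ear and run the sums through 64 gammatone filters covering 0.2–1.5 kHz.
2. I'll take Hilbert envelopes and phases, and divide the interaural phase difference by 2πf to get each band's instantaneous ITD.
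3. For each band and ear, I'll differentiate the envelope, subtract the derivative's mean during the overlap and divide by its standard deviation there, giving z.
4. I'll convert z to 1/(1+exp(−z)) and multiply the left and right weights.
5. I'll accumulate weighted ITD histograms over the overlap, average across bands and 100 noise tokens, and inspect the shift and skew. Repeating this over the full stimulus will bring in the onsets and offsets.

This yields a direction and no perceived angle, but direction is all my grouping needs. The labels will describe where the clearest image usually falls, since some trials may produce two images.

I'll define the contralateral electrodes as those opposite the lagging side at 0.25 ms and those opposite the leading side at 2.5 ms.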